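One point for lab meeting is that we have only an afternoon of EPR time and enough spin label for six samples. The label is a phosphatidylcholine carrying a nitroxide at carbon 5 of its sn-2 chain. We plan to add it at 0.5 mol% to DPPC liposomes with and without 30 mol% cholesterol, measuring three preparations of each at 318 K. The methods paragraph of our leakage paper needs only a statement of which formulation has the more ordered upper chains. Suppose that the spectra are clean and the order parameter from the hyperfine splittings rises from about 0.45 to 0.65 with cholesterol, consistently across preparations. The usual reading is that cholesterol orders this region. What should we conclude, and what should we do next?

I'll start with the label going into the lipid mixture. It is a phospholipid with two long chains, so it should stay in the bilayer through hydration, with almost none left free in water. At 0.5 mol%, there is too little for serious spin-spin broadening or much disturbance of the bulk membrane. Clean spectra fit that picture.

Next the liposomes warm to 318 K. I know that DPPC melts near 314 K, so the cholesterol-free sample should be fluid. Could a cool cavity leave some gel behind? That would raise the apparent order of the control and shrink the difference, and 0.45 is a reasonable fluid-phase value anyway. It cannot explain the rise.

With cholesterol present, the label might favour some local environments over others. But if it avoided tightly packed, cholesterol-rich regions, as a bulky nitroxide might, I would again underestimate the ordering. Both formulations also carry the same probe, attached at carbon 5 and anchored by its headgroup, so it reports on the upper chains, which is exactly the region our sentence concerns.

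Finally, the label's motion becomes a pair of splittings. Polarity affects those, and cholesterol can change water penetration, but that effect is small beside a shift of 0.20, and the usual calculation corrects for it. Slower motion can also inflate an apparent order parameter. That would matter if we were claiming exact angular distributions, but we only need a ranking, and the direction agrees with the well-established ordering of fluid saturated chains by cholesterol. Agreement across three preparations of each makes a mixing accident unlikely.

None of these possibilities gives me a credible way to reverse the result, so I am very confident in the usual reading. We should run the six samples as planned and, given those values, write that DPPC with 30 mol% cholesterol has more ordered upper chains than DPPC alone at 318 K, with order parameters of about 0.65 and 0.45. No further experiment is needed for that paragraph.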